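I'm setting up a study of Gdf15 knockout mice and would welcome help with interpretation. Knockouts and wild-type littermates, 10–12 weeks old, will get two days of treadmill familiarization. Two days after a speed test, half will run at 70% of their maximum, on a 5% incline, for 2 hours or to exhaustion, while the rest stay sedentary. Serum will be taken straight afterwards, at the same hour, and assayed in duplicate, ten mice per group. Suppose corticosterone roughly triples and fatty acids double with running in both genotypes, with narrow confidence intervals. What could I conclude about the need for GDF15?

Let's put the responses side by side: corticosterone rises threefold and fatty acids twofold in both genotypes. Could unequal exercise hide a defect? Knockouts would have to work enough harder or longer to replace the missing signal almost exactly. Running each mouse at 70% of its own maximum matches relative effort, and corticosterone and lipolysis respond within roughly 5 to 20 minutes, well inside a run likely to last an hour or more. A duration difference of, say, 10 to 20% would hardly turn an absent response into a normal one. We can confirm this from the speeds and times.

Could the responses have hit a ceiling? Prolonged running is a strong stimulus, so a small contribution or an earlier delay might be concealed. But reaching that level without GDF15 would still show that it is dispensable, and the narrow intervals leave little room for a large deficit at this endpoint.

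We can conclude that GDF15 is not required for the rise in corticosterone or circulating fatty acids after this running protocol in young adult mice. We should report the genotype-by-exercise interaction with its interval. The result leaves open whether GDF15 can stimulate these responses, or whether other pathways compensate for its lifelong absence.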